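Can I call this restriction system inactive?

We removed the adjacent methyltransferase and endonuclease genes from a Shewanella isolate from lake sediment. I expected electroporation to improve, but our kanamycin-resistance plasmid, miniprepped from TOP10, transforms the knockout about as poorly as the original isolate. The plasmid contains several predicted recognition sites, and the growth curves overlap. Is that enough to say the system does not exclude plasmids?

Best answer: So far you can say that net transformation is unchanged and the system's contribution is undetermined. Methyltransferases also influence gene expression, and deleting one can release a Type IV nuclease, which cuts methylated DNA. TOP10 plasmid carries Dcm marks, so your knockout might reject it for a new reason. The cells would grow happily because their chromosome lacks the target. There is too little evidence to say how likely this is.

The essential fix is to knock out just the endonuclease. With unprotected plasmid, calculate R = efficiency of that mutant / efficiency of the isolate, in transformants per microgram. Work out the confidence interval on the log scale. Only a narrow interval around one supports weak restriction. Plasmid recovered from the isolate is your protected control and should give R near one.

Next, give your current knockout the same plasmid prepared from TOP10, the isolate and the knockout itself. Strongly favouring its own over the isolate's points to methylation-dependent restriction. Finally, grow competent knockout cells expressing the methyltransferase, alongside empty-vector cells. Repression predicts more colonies from methylated DNA and no gain from the knockout's own.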